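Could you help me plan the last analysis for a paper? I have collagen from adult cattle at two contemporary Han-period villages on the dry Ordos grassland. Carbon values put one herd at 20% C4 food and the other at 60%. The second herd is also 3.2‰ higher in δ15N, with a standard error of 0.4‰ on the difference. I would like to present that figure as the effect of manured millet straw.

Reporting all 3.2‰ could overstate manuring, because wild C4 herbs in your region average about 2.3‰ higher in δ15N than coexisting C3 herbs.

1. Scale that offset by the dietary difference and subtract: 3.2 − 2.3 × 0.40 ≈ 2.3‰.
2. Repeat across the species range of 1–5‰, leaving 2.8–1.2‰, and carry through your diet and sampling errors.
3. Support for the offset is uneven, so include zero or below, and check contemporary wild herbivores.
4. If the remainder stays clearly positive, propose manuring alongside drier or dung-enriched pasture and physiology.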